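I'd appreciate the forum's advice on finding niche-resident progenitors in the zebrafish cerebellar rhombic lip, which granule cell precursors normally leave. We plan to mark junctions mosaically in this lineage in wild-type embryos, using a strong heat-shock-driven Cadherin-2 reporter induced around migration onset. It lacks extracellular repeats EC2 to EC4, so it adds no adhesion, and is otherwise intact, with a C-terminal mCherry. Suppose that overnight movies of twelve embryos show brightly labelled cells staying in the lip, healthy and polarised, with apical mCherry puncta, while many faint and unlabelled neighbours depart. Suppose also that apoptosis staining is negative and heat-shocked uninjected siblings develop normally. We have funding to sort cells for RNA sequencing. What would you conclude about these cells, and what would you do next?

Cells that stay in the lip, polarised and with apical junctions, do look like resident progenitors. Yet staying tracks brightness, and I see no reason why mosaic delivery and a heat-shock promoter should pick out residents so neatly. Brightness mainly tells me how much construct a cell made.

So what does that protein do? It appears just as migration begins and travels to the membrane with EC1, the transmembrane segment and the cytoplasmic tail intact. The tail can still bind beta-catenin and p120, and EC1 may still associate with native cadherin. It can therefore occupy junctions and take up their partners while providing no adhesion. That is how a dominant negative works. I also know that these granule precursors use Cadherin-2 for coherent, directional migration. A heavily loaded cell could stay because it cannot leave properly, while faint neighbours retain enough function to go.

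Could heat shock alone explain it? Normal siblings and departing neighbours argue against that, but those siblings never made the protein. General toxicity fits poorly with healthy cells and negative apoptosis staining, although neither excludes a specific migration defect. The apical puncta only show that the construct reaches the place where it could interfere.

Might true residents stay bright because they divide slowly and dilute less label? That remains possible, and the movies as described do not exclude it. Sequencing would not settle it, though, because cells trapped beside niche signals could well retain a progenitor profile and seem to confirm the idea.

I think these are most likely ordinary precursors held back by the reporter, so I would hold the sequencing money. I would repeat the movies with the deletion construct and with plain membrane-targeted mCherry under the same promoter and heat shock, ranking cells by brightness soon after induction and comparing departure embryo by embryo. If bright cells stay with the neutral label too, there is a population worth sorting. If they leave, as I expect, the reporter created the residents.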